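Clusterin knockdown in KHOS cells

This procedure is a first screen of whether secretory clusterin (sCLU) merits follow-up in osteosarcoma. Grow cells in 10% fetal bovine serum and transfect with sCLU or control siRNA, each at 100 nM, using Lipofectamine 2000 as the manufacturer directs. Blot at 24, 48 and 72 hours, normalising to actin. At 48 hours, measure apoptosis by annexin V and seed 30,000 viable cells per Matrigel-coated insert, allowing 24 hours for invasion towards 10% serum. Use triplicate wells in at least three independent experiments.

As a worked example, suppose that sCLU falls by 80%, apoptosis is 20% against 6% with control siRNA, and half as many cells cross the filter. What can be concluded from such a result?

The first thing I want to check is whether fewer cells cross simply because more are dying. Seeding equal numbers of viable cells removes the losses up to 48 hours, although dye exclusion would still admit early apoptotic cells. Even if every annexin-positive cell slipped through, I'd have 80 healthy cells for every 94 in the control, a deficit of about 15%. To reach 50%, roughly another 40% of the healthy knockdown cells would have to drop out before crossing. That would be a sharp acceleration from an excess of 14 points over the first two days. Continuing death and slower division could well enlarge the deficit, so I wouldn't treat the halving as a pure measure of invasiveness, but they are less likely to explain all of it.

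Next I wonder about the transfection, since 100 nM siRNA with Lipofectamine 2000 is a fairly heavy dose. The control receives the same load and shows only 6% apoptosis, so general reagent toxicity doesn't account for 20%. Sequence-specific off-target silencing remains possible with one siRNA. Still, the protein is down by 80%, and more apoptosis fits the established survival function of secretory clusterin. That uncertainty is normal for a first screen and wouldn't alter my decision to continue.

I would conclude that sCLU merits follow-up. Its knockdown is accompanied by roughly tripled apoptosis and half as many KHOS cells crossing Matrigel, supporting a role in survival and probably a contribution to invasive behaviour. I'd next confirm this with an independent siRNA or rescue, measure viable cell numbers in parallel over the 24-hour invasion period, and use uncoated inserts to separate motility from matrix penetration. Another osteosarcoma line would begin to show whether it generalises, while any claim about metastasis would need work in vivo.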